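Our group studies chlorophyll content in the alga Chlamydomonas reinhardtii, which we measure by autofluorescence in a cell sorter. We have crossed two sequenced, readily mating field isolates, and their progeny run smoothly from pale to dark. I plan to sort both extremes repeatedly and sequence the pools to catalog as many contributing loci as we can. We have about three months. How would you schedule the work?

Give the first two months to crossing. Linked alleles that raise and lower chlorophyll can cancel after one meiosis, and repeated sorting mainly reinforces differences that are already visible. Mate the progeny randomly in bulk, germinate the zygospores, and repeat, keeping numbers large and never selecting on color. Then sort and sequence both 5% tails of size-corrected fluorescence. If time tightens, cut repeat sorts first. This advice comes from yeast, where labs' findings are mixed, so check whether you get more reproducible, narrower peaks than saved first-generation progeny give.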